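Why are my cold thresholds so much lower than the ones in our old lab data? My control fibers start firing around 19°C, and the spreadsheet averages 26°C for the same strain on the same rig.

My first guess is that you and the previous recorder sampled different fibers. If you find receptive fields by poking, you mostly get mechano-cold nociceptors, which often start firing around 20°C or below. Searching with cold finds sensitive, usually mechanically insensitive thermoreceptors that often start in the mid to upper 20s. It may also pick up rare, warm-threshold mechanosensitive fibers. That alone could explain seven degrees, and the fix is to match their search method and compare within fiber class.

There are three other causes worth checking, in this order:

- The temperature reading may differ. A thermocouple near the inflow or above the skin cools before the ending does, making thresholds look colder, especially on fast ramps. Place it against the receptive field, and check it in ice water and against a thermometer near 30°C.
- Threshold may be defined differently. The first spike gives a warmer value than a firing rate criterion, particularly with ongoing activity. Rescore five to ten old recordings using your rule.
- Your fibers may be adapted. A cool baseline or repeated cooling can reduce sensitivity, so match the old baseline (or hold at 33 to 35°C if it's unknown), leave about five minutes between ramps, and compare first ramps only.

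The quickest check is to plot the individual thresholds from both datasets, alongside peak rates and von Frey thresholds if you have them. If the old data contain a cluster of brisk, warm-threshold fibers that yours lack, sampling is the likely answer, even if the von Frey thresholds match. If comparable fibers are all shifted by a similar amount, suspect measurement or scoring.

On your next prep, hold the bath at 33 to 35°C so the warmest thresholds aren't obscured. Pass a small ice cube just above the corium, and listen for brisk or ongoing firing that stops with warming. Compare these units with ones found by poking, from the same baseline. Also test one fiber at your usual ramp speed and at about 0.2°C per second. A much warmer threshold on the slow ramp points to thermal lag.

If the old methods can't be recovered, rely on your own concurrent controls and report how you searched. A threshold of 19°C is reasonable for mechanosensitive C-fibers.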